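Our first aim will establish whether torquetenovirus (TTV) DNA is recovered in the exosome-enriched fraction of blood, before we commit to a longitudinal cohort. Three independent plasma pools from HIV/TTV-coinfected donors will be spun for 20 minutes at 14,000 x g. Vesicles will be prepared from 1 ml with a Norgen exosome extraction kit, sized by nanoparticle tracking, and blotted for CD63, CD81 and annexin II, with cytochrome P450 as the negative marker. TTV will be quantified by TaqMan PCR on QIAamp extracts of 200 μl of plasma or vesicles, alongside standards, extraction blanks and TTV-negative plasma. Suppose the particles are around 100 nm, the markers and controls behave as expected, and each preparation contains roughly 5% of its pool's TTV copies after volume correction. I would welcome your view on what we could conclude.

The straightforward reading is that a small, reproducible share of plasma TTV DNA is recovered in the exosome-enriched fraction. The particle size and marker pattern support that description of the preparation, the blanks and negative plasma argue against contamination, and agreement across three pools makes a chance result unlikely.

PCR cannot tell where the DNA sits, however. Naked viral DNA adhering to vesicle surfaces would be extracted and counted just like DNA inside them, and it could account for some or all of a 5% recovery. That would undermine a claim that exosomes enclose TTV or carry infectious virus. Your aim asks only whether the DNA is recovered in this fraction, and surface-bound DNA meets that definition as fully as enclosed DNA does. A nuclease protection experiment would therefore not change the answer to this aim, although the location would need investigating if you later proposed a transport mechanism.

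The straightforward reading holds. You could conclude that TTV DNA is reproducibly detectable in exosome-enriched preparations from these coinfected plasma pools, at roughly 5% of total plasma copies with this isolation method. For scale, a pool containing 100,000 copies per ml would yield about 5,000 copies from each 1 ml preparation. Reported in those terms, the result meets the first aim and supports taking the measurement forward into the longitudinal cohort.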